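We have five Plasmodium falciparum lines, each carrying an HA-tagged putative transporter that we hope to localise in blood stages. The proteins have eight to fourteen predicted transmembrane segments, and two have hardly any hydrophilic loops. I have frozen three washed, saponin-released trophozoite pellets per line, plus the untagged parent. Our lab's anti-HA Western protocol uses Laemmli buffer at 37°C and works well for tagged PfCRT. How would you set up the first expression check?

Give every line a room-temperature lane from the start. Success with PfCRT does not validate 37°C for these proteins, because that much warmth can make one very hydrophobic transporter undetectable while others, and the loading control, look fine.

Digest one pellet per line with DNase I so that it will pipette without heating. Next add an equal volume of unwarmed 2× Laemmli buffer, for 2% SDS and 5% β-mercaptoethanol. Split immediately, and incubate for roughly 45 minutes, one part at room temperature and one at 37°C. Process the parent identically. Run matched amounts side by side and include a long exposure. Where material is short, drop the 37°C lane.

Pick the temperature protein by protein, according to the clearest specific band, which may run 20–25% below prediction. Evidence for losses at 37°C is sparse, and room temperature will not necessarily win.

Do not report any line as non-expressing from a warmed sample alone. Only when the unwarmed lane also fails should you turn to immunofluorescence, different extraction or transfer, and checks of the construct and transcript.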